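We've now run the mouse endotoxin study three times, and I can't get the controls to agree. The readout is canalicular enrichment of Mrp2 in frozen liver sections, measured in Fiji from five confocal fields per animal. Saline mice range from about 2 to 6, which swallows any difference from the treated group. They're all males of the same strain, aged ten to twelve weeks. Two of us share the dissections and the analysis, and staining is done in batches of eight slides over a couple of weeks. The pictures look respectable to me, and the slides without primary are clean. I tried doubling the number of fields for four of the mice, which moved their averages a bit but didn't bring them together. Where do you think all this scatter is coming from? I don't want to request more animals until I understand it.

My best bet is staining batch, followed by differences between the two of you. Extra fields didn't bring the mice together, so field sampling isn't the main problem, and clean controls without primary say nothing about staining consistency.

Plot the saline values by batch, dissector, analyst and study. Then both score the same 15 coded images. If you disagree, use one Fiji macro with a mask from an independent marker such as ZO-1. Check background subtraction especially, because the dim cytoplasm controls the ratio: intensities of 120 and 40 give 3, but subtracting 25 from each gives over 6.

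Next, recut the highest and lowest controls, stain duplicate sections together and image them in one session, matching lobular zones. If they converge, the problem is staining or imaging. Restain the existing study with groups balanced across batches, a reference liver in each, and a fixed interval before imaging.

If the mice keep their ranking, suspect the harvest, particularly time to freezing, lobe or thawing. Restaining won't repair that, so agree on one dissection protocol and blot stored liver to check whether Mrp2 abundance really differs.

If scatter remains unexplained, try line scans across canaliculi with two equally bright ZO-1 peaks, dividing Mrp2 in 0.5 µm windows on those peaks by nearby cytoplasmic signal, and see whether the controls tighten. This omits the center, which may sample either lumen or microvilli. As long as you have the blocks, none of these checks needs new animals.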